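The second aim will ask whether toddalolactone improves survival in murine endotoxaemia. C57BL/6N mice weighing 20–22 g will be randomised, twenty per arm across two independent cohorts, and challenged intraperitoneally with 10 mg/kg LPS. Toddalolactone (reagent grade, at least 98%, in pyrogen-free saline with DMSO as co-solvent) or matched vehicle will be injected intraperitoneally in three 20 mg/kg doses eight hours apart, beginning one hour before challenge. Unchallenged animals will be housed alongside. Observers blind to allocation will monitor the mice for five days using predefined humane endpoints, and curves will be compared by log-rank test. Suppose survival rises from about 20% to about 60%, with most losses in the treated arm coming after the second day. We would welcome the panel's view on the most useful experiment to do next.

Before building on this result, I would consider whether endotoxin in a reagent-grade preparation could have induced tolerance and mimicked protection. Each mouse receives about 0.4 mg of compound per dose and about 200 µg of LPS. Even a generous contamination of one part in ten thousand would add only 40 ng per dose. Small priming doses can induce tolerance, but that generally takes many hours to a day, and your first dose leads the challenge by just one hour. Contamination is therefore an unlikely explanation, and a routine endotoxin assay of the lot is enough.

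The late losses raise the possibility that the compound only postpones death. Your last dose falls 15 hours after challenge, so protection may fade as the drug clears. However, deaths in this model mostly occur within three or four days, and erasing the difference between roughly twelve survivors and four would take about eight more deaths after day five. That is unlikely if the survivors are regaining weight and temperature.

The more consequential limit is that the drug is already present, in the same cavity, when LPS arrives. It could be blunting the first cytokine surge or acting locally on peritoneal cells. That would be real protection, but it would not tell you whether established endotoxaemia can be treated.

I would accept the result as evidence of prophylactic benefit and next run a delayed-treatment survival study. Start the same three-dose course about two or six hours after LPS, with matched vehicle and the original pretreatment as a positive control. Use a separate route if exposure is comparable, and follow the mice for ten to fourteen days. An additional arm dosed through day three would test whether the late losses reflect stopping too soon. Benefit that survives delayed dosing would justify moving to an infection model such as caecal ligation and puncture.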